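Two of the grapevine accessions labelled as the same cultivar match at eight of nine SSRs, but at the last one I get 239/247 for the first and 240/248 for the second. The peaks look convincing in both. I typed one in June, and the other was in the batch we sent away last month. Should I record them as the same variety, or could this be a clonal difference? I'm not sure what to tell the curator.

Record them provisionally as the same variety. Both alleles moving by one base strongly suggests a sizing or A-addition difference between batches. If the longer pair travelled as unfrozen PCR product, leftover Taq may have added a base, even after full A-tailing. A clonal mutation would usually change one allele by whole repeats.

1. Compare any cultivar typed in both batches at that locus. If it also shifts by one, correct the calls. Offsets can be locus-specific, so the other eight matching is no objection.
2. To settle it, re-amplify both accessions together and run them on one plate with a reference cultivar, either promptly or after keeping the products frozen.
3. If they still differ, re-extract and sequence that locus.

I'd tell the curator: "They appear to be the same variety, with one small discrepancy that is probably technical and can be checked with a rerun. These markers generally can't distinguish clones."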